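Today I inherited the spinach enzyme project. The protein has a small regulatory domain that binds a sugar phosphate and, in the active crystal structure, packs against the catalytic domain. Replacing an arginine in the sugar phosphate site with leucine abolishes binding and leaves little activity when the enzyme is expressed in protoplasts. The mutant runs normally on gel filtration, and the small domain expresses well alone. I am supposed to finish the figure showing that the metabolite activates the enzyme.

What else could that leucine have done? Because the domains touch, it might have altered the contact surface, lowering activity whether or not metabolite was around. Gel filtration would miss something so local. There is precedent in an SH2 domain, but it amounts to one substitution in one kinase, so I have to look for myself.

I will start by listing contact residues from the active structure, since an inhibited form might use another face.

The experiment that matters most is an NMR comparison with no metabolite in either tube. Otherwise, differences would partly reflect one domain being occupied and the other empty. I need ¹⁵N-labelled wild-type and mutant regulatory domains, and ¹H-¹⁵N HSQC spectra at matching pH, salt, temperature and concentration. Nobody has assigned this backbone, so I also need ¹³C/¹⁵N material.

Nicely spread peaks will only tell me it folds. For each residue I will calculate Δδ = √[ΔδH² + (0.14 × ΔδN)²], take the nearly stationary majority as background, and mark anything about two standard deviations higher, along with missing peaks.

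Then I colour those residues on the structure. If they stay around the pocket, a selective binding defect is reasonable. If they overlap my contact list, I will screen other substitutions the same way or add metabolite to purified wild-type enzyme and look for stimulation. Removing a charge can itself move nearby peaks, so overlap would not prove the contact is weaker.

I also want a separate interface mutant, with a bulky residue or reversed charge, whose affinity I confirm is normal before measuring activity. I will alter the regulatory side first to avoid harming catalysis directly. Adjacent charges may need flipping together. For a salt bridge, I will reverse the partner too, since rescue would argue strongly for the contact and against misfolding.

If the leucine does perturb that face, my legend will say that activity needs an intact pocket, which appears coupled to the interface.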